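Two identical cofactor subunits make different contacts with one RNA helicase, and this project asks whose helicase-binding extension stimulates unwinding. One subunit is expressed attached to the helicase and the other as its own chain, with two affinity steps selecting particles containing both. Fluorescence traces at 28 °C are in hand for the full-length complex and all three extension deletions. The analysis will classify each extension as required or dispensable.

Classification will wait until size exclusion with multiangle light scattering, at 28 °C in unwinding buffer, shows which constructs remain single particles of the correct mass. Removing the attached subunit's extension can weaken helicase contacts enough to shed the other chain after purification, even with the dimer interface preserved. Shed chains form wild-type dimers that may restore unwinding and conceal the loss. Normal traces will therefore earn the label "dispensable" only for verified constructs. Any sample containing free dimers or oversized assemblies will be described as a mixture and left unclassified.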